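How can a working protein fail a binding test? On a sensor chip, a genuine partner may look inert because it has formed dimers, probably with the relevant site sandwiched between the subunits. Separating them with a short acid treatment allows binding.

On bacteria, a protein with one altered amino acid can vanish from surface staining while still being exported and functional. Its fold has probably shifted, putting the antibody's targets out of reach. Both tests depend on how the molecule is presented.

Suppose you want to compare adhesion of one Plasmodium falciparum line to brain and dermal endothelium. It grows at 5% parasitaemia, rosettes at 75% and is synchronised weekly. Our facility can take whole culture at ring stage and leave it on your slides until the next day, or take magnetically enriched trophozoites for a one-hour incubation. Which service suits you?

Presentation matters here because these cells adhere to their neighbours, and anything packed inside a cluster has little chance to bind outside it. In whole mature culture, uninfected red cells probably hide the adhesin, as the altered fold is thought to hide antibody sites. Enrichment produces something closer to the dimer: infected cells aggregate with their own kind. Both endothelia could then appear nonadhesive, erasing any difference.

We cannot copy the acid treatment, since mechanically separated rosettes promptly return and heparin can interfere with adhesion.

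Book the ring service, which allows contact before rosetting begins. We add 500 µL per well at 1% haematocrit, unpurified and heparin-free, and incubate overnight at 37°C in 5% CO₂. Bound cells detach easily, so we clear the rest by suspending the slide face down in warm, bicarbonate-free RPMI for 30 minutes. Findings elsewhere are inconsistent, so include a pilot comparing both starting stages, with binding and nonbinding nonrosetting controls and identical washes.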